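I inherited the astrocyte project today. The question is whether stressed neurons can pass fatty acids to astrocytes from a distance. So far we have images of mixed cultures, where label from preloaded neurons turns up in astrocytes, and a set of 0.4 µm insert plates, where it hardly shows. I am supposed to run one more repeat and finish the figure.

Another identical repeat won't settle this. The membrane keeps the neurons away, but it could also keep back large vesicles or shed droplets, and either would leave my astrocytes dark. I need a route with no membrane in it.

I'll leave washed, labeled neurons in dye-free medium for about 24 hours, then clear that medium at 300 × g for five minutes and inspect it for cells. Any floating fat stays in. Above all, I must resist my habit of filtering and freezing it.

Astrocytes in a 24-well plate will get 500 µL of this medium, the same batch filtered at 0.4 µm, or the final neuron wash. Inserts will run beside them at matched cell ratios, and I'll take confocal stacks at 6 and 24 hours.

Uptake from the unfiltered medium alone would mean that contact is dispensable and would hint at something bulky. Support for that size argument is slim, so I would check whether albumin-bound probe sticks to the filter, then isolate and image the particles.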